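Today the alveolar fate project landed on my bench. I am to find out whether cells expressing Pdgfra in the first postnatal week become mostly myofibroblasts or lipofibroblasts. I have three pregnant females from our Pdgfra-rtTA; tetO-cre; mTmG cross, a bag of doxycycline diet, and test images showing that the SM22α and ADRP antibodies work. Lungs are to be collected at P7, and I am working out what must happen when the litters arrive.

My first thought was simply to swap the diet, but only the mothers will eat it. Their milk probably supplies too little doxycycline, leaving much of my lineage unmarked. Each pup therefore needs its own intraperitoneal dose of 100 mg/kg on its day of birth, which is 10 µL per gram at 10 mg/mL. The mothers then get the 625 mg/kg diet until collection.

The claimed improvement comes without numbers, so I will count how many PDGFRα-positive cells are green in my first litter, alongside undosed animals of the same genotype.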